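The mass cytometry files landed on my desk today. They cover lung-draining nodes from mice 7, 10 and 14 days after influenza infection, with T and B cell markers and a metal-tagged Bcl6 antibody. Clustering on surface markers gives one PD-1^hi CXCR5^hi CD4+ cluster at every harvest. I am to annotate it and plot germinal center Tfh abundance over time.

One label may not fit all three harvests. This surface phenotype precedes germinal centers, initially with middling Bcl6, and changing the detector does not change that biology. I'll split the cluster by day and compare its mean Bcl6 signal with naive and PD-1+ CXCR5+ intermediate cells from the same sample. I anticipate roughly intermediate levels on day 7 and far more by day 14. Only samples clearly above intermediate, with germinal center B cells present, earn the GC-Tfh annotation. Not every lab sees this pattern, so I'll verify it mouse by mouse.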